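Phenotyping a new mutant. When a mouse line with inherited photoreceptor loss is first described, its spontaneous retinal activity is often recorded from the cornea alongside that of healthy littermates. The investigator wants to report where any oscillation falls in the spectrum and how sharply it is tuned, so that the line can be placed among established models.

The conventional preparation uses urethane for its long action, but urethane can reshape the rhythm being described. In rd1 it produces a 7-8 Hz peak about 1 Hz wide, whereas ketamine/xylazine gives the 10-15 Hz typical of isolated retina and a width near 5 Hz, even under paralysis and ventilation.

Reserve urethane for simple detection. To measure frequency and width, record the mutant and reference strains under ketamine/xylazine without benzodiazepines, and fit Gaussian peaks above the spectral background. The evidence is slight, so verify a new line's frequency in isolated retina.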